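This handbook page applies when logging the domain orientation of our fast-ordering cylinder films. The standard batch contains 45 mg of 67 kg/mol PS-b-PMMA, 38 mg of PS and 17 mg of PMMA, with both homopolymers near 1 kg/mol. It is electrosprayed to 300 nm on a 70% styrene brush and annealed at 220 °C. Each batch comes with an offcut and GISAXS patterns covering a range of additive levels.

1. Enter "horizontal" provisionally. Although this brush stands neat cylinders upright, abundant short chains probably seek the substrate and favor covering it with PS matrix and PS homopolymer.

2. Trace the primary peak q* from the lowest additive level, because the brightest reflection can change identity.

3. Look for a dominant in-plane peak near 0.866q*. This marks lying cylinders and mimics about 15% swelling.

4. Examine the offcut in cross section before finalizing the entry, because this expectation rests on one copolymer, brush and thickness.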